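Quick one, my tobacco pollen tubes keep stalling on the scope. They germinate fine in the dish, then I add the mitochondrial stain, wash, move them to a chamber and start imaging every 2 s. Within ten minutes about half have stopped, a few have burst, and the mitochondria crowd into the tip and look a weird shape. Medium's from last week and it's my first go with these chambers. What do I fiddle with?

My best bet is osmotic or mechanical shock during washing and transfer, since tubes are bursting. The odd mitochondria probably just follow growth arrest.

1. Make fresh medium and use that batch for germination, staining and washing, at one temperature. Germinate directly in the chamber and exchange liquid gently.
2. Prevent squashing and drying with a spacer and a humid lid.
3. Cut laser power and image every 5 to 10 s.
4. Drop the dye to 50 to 100 nM, with DMSO at 0.1% or less.

To find the culprit, mock wash and transfer unstained tubes, then check in brightfield after ten minutes. If they stall, blame handling, medium or chamber. If they grow, try stained tubes without the laser. Stalling then implicates the dye, while continued growth points to light.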